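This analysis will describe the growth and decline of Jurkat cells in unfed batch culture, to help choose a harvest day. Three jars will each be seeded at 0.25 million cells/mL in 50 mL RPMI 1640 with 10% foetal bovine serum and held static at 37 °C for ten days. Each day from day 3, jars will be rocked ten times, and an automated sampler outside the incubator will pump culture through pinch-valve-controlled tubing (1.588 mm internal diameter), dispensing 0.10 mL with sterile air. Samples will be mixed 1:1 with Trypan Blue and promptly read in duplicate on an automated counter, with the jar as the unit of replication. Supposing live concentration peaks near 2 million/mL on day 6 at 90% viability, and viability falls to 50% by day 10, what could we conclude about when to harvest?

I first ask what this kind of sampling and counting relies on. Trypan Blue counting suits dispersed animal cells that can be mixed evenly and whose membranes stay intact during transfer. Jurkat cells fit well: they grow in suspension, are roughly 10–15 µm across and form only loose clusters. They settle in a static jar, but rocking just before sampling should resuspend them, and little settling occurs during a brief transfer.

Could the tubing or valves kill or retain enough cells to mislead me? The bore is over a hundred cell diameters wide, shear at ordinary sampling speeds is mild, and a pinch valve squeezes only a small part of the liquid. A 0.10 mL sample occupies about 5 cm of tubing and will leave a film behind, but losing whole suspension mostly changes volume, with little effect on concentration. A steady proportional loss would not move the peak anyway. To manufacture the decline, the sampler would have to go from killing at most 10% of cells on day 6 to over 40% on day 10. Ageing cells may be somewhat more fragile, but nutrient exhaustion and waste accumulation explain that fall far more readily, and a peak near 2 million/mL is ordinary for unfed RPMI.

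I also consider that dye exclusion measures membrane integrity, and starving Jurkat cells enter apoptosis before their membranes leak. The 90% on day 6 may therefore slightly flatter their condition. That matters for sensitive functional work, but it does not overturn the curve.

I would conclude that day 6 is about the best harvest for live yield under these conditions, giving roughly 100 million live cells per jar. If I needed actively growing cells for signalling or transfection, I would take them on day 4 or 5. Waiting beyond day 6 brings fewer live cells and more debris.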